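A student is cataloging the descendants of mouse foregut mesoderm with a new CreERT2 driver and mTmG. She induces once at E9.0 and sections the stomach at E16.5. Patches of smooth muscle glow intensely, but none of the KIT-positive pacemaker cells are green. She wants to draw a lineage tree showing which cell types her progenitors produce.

**1. Does the intense muscle signal justify excluding pacemaker cells?**

No. A bright reporter may recombine in so few progenitors that a real fate goes unseen.

**2. Why try another Rosa26 reporter?**

After one pulse, alleles at that locus can differ over tenfold in recombination. The ranking for her driver is unknown.

**3. What should she do before drawing the tree?**

She should breed driver-positive littermates carrying either mTmG or R26R-EYFP, compare labeled fractions of live cells within several litters, and search for labeled pacemaker cells using the more efficient reporter.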